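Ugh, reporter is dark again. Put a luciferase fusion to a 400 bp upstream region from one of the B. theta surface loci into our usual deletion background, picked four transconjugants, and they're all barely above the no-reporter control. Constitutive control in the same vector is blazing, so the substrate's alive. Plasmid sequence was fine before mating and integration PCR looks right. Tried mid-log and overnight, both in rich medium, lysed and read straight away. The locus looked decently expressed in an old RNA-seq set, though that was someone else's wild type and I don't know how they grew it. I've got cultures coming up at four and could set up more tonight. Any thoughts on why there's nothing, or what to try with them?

My best bet is that the reporter works and the promoter is off. Many B. theta surface loci are phase variable or need a particular glycan, so that RNA-seq may not reflect your strain or medium. I'd consider these in order:

- The promoter may be invertible and facing away from luciferase. Look for inverted repeats in and around the 400 bp, and a nearby recombinase gene. If you cloned the off orientation with only one repeat, or your background lacks the recombinase, it's stuck, and correct sequencing wouldn't flag that. Rebuild it facing on, with one repeat removed to lock it.
- It may need an inducer, especially if there's a susC/susD pair with a neighbouring sensor or sigma/anti-sigma pair. Try minimal medium with 0.5% of the likely glycan (mucin O-glycans are a reasonable guess for host glycan loci) against glucose. Check that your deletion spares the regulator.
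- The fragment may miss the promoter or translate poorly. See where the RNA-seq coverage starts, since the gene could be mid-operon or have a long leader. Extend the fragment accordingly, and use the constitutive control's ribosome binding site.

At four, save pellets for DNA and RNA-stabilised mid-log samples, including wild type if it's growing. If you find repeats, run orientation PCR on the reporter and native copies separately, using a vector or chromosomal anchor primer. Tonight, start wild type, the parent, two reporter clones and both controls, ready to wash and dilute about 1:50 into the test media tomorrow.

If orientation doesn't explain it, RT-qPCR of the native gene is the best discriminator. Transcript in your dark cells points to the construct, transcript only in wild type points to your background, and none in either suggests conditions or a shared off state. If it all stays silent, ask for the RNA-seq strain and growth recipe before cloning more.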